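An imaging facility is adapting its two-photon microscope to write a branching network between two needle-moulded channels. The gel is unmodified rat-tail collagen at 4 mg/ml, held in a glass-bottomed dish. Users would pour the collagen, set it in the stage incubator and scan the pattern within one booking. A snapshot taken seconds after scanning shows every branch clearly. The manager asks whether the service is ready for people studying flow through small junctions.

Work out what produces that snapshot. Focused femtosecond pulses create a bubble, and the bubble displaces collagen. While gas remains, which can be from tens of seconds to two hours, it props the branch open. Afterwards, only the surrounding network supports the wall. Collagen that has just set fails at this stage, probably because it is incompletely crosslinked. A branch that will close and one that will last can thus look alike at first, whichever microscope wrote them.

It follows that casting and scanning belong on separate days. Have users set their gels and keep them hydrated for about 24 hours before the booking. Calibrate on gel of that age at each depth, varying power divided by scan speed to obtain lumens near 8 µm. After writing, let the gas disappear, measure the branches by confocal reflectance and confirm that roughly 0.5 µm fluorescent beads cross the network.

Support for the one-day wait is qualitative, and no minimum is established. Before offering a faster service, test the same pattern at several gel ages.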